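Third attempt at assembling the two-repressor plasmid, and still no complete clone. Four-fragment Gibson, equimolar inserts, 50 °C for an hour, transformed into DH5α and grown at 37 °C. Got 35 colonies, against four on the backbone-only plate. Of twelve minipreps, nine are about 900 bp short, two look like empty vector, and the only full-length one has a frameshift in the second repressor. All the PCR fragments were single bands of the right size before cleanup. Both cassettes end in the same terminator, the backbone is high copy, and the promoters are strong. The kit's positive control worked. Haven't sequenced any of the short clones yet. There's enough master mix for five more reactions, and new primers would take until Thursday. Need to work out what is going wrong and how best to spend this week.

My best bet is that the repeated terminator is deleting one cassette. If it sits in or near an overlap, Gibson is probably joining the wrong ends, which is likelier than recombination in recA-deficient DH5α. The frameshift hints that repressor burden also favors broken clones. I won't repeat the same assembly unchanged.

- Today I'll check the overlaps and whether the terminators are about 900 bp apart, then send three short clones and the frameshifted one for whole-plasmid sequencing. Identical junctions at the terminator would implicate the repeat, while varied deletions would suggest toxicity.
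- I'll order primers now to swap one terminator, give each junction a unique 30 bp overlap and repair the frameshift. If that mutation lies within a primer site, it's probably a synthesis error.
- Meanwhile, I'll spend one reaction on a low-copy p15A or pSC101 backbone if one fits my overlaps, or otherwise on the current design. I'll grow at 30 °C and screen 24 colonies by PCR, including small, late ones.
- On Thursday, two reactions go to the redesign, preferably at low copy, leaving two spare.

My fallback is repairing the full-length clone by site-directed mutagenesis. If that only yields new mutations, I need weaker promoters or ribosome binding sites.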